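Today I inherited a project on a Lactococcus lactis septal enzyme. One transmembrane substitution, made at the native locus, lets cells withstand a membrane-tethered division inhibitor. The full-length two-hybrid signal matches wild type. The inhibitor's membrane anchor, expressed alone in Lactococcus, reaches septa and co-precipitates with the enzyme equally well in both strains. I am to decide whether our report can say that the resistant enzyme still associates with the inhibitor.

I would hesitate if that sentence rested on full-length colour alone, since a helix substitution can leave the colour intact while preventing recruitment in native cells. But the anchor by itself still finds the septum and recovers the mutant enzyme normally, so there is no hidden loss of recruitment to chase. I will accept the two-hybrid result and write that association is retained. Next I will compare cell lengths without inhibitor as usual. Short cells would favour activation, while normal lengths would point me towards tolerance.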